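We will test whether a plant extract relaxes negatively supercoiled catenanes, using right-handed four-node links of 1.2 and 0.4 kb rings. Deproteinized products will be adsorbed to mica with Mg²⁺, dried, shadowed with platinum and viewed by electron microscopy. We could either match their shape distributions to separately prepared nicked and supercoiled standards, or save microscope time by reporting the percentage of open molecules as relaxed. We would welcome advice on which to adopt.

The second option fixes the meaning of a shape in advance, although the specimen is both flattened and mechanically interlocked. Preparation can remove the folds one means to count, while interlocking supplies folds of its own. Their number then need not rise with strain, and may fall.

The vulnerable step here is adsorption, at which small supercoiled DNA can lose most of its crossings. Right-handed linking adds positive writhe, and this probably folds relaxed rings more easily than negatively supercoiled ones. An active extract might therefore reduce the open percentage and be reported as inactive, or even as introducing supercoils.

I recommend the standards. By AFM in liquid with Mg²⁺, nicked catenanes of nearly this geometry are more clustered than supercoiled ones. Drying and shadowing could change that, so treat it as a possibility to test. Carry gel-verified nicked and supercoiled catenanes, and the equivalent unlinked plasmids, through the entire preparation. Score every molecule by crossing regions and branches before rejecting any. If the nicked standard is the more clustered, read increased clustering as evidence of relaxation.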